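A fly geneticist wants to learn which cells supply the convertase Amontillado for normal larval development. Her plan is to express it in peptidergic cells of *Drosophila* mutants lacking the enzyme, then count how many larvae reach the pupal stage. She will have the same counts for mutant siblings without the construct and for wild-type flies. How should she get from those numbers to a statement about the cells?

Each rescued larva is the end of a chain. A promoter drives enzyme production, enzyme meets precursor, and enough mature peptide reaches its target. Counting pupae records only that the chain was completed. It cannot show that wild-type flies complete it from the same cells.

This gap matters in one *C. elegans* dauer assay, where the related enzyme EGL-3 partly rescues even when aimed at muscle, which normally lacks it. Findings differ among labs, and complete, cell-restricted rescue is commonplace, so in flies this is a possibility to test.

One construct cannot distinguish broad from restricted rescue. She therefore needs separate constructs for peptidergic cells, gut enterocytes and muscle, each with a co-transcribed reporter. For two or three lines of each, she should subtract the pupariating fraction of non-transgenic siblings from that of carriers.

A gain confined to peptidergic cells makes them the candidate. Gains elsewhere make those constructs sufficient too. Neither outcome tests native supply, so she should next try tissue-specific removal alongside single-copy rescue, an unproven step that redundancy could blunt. Until then, she should claim sufficiency only.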